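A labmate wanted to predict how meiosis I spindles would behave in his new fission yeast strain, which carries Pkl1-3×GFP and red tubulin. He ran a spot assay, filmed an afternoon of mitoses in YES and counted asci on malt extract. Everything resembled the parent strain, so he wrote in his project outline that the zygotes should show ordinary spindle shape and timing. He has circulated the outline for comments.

Most people would start with those same checks, but all three can miss a meiosis I defect, and abnormal spindles still produce spores. He should predict partial Pkl1 loss: normal assembly, a shorter spindle during a prolonged metaphase, then anaphase protrusions in nearly all zygotes. To check his construct, he should film it beside untagged cells in YES mitosis, malt-extract mitosis and meiosis I, every minute through spindle breakdown. He should score protrusions directly, compare each phase separately, and measure Pkl1 only where the strains match, probably one minute before the metaphase plateau.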